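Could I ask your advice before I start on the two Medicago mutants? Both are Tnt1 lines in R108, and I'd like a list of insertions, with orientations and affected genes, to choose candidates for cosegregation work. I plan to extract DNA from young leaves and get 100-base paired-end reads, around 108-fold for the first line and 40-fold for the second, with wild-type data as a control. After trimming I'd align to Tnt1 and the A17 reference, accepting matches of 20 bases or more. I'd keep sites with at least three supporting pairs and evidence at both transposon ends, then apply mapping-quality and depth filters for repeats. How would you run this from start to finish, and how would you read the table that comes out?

Tnt1 moves during tissue culture and is essentially quiet in ordinarily grown plants. An insertion therefore stays put through harvest and extraction, and each junction fragment records an inherited site. Even at 40-fold coverage, a heterozygous junction gets about 20-fold, comfortably above three pairs.

The main risk comes when that fragment is placed on A17, since a short R108 flank could match the wrong locus. To spoil the list, however, such errors would need to map confidently, cluster, support both transposon ends and be absent from wild type. Few should manage that. Divergent or repetitive flanks are more likely to be lost, making the list somewhat incomplete.

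The plan is sound. Extract from one plant per line, keep its seed, trim reads, align to A17 plus Tnt1, and remove duplicates. Retain reads matching either terminal repeat, applying mapping-quality filters to the genomic side. Cluster linking pairs, refine junctions with split reads, and look for the five-base target duplication. Apply the planned filters, subtract wild-type calls, infer orientation from junction strands, and intersect sites with gene annotations.

Read each row as a probable real insertion, with position, orientation, support at each end and gene feature. Almost no reads spanning the empty site suggests homozygosity, while a mixture suggests heterozygosity. Sites shared by unrelated lines deserve suspicion. For a recessive phenotype in an affected plant, prioritise homozygous exon insertions, check their flanks against an R108 assembly, and confirm with junction and empty-site PCR. Those same assays then test cosegregation.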